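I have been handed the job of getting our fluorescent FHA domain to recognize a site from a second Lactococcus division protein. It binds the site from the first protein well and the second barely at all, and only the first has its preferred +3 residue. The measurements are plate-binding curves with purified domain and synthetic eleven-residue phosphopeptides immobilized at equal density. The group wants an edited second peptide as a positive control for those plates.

A hasty answer would reject the +3 edit and send me hunting for distant contacts that these wells cannot contain. Motif swaps can fail in cells, where whole proteins may offer extra surfaces or unequal amounts of accessible phosphothreonine. I have short peptides at equal density, so local preference is the right guide. I will order the second peptide with the preferred +3 residue, the reciprocal variant of the first, and unphosphorylated controls. Then I will repeat the titrations alongside the originals and adopt the edited peptide if it binds well.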